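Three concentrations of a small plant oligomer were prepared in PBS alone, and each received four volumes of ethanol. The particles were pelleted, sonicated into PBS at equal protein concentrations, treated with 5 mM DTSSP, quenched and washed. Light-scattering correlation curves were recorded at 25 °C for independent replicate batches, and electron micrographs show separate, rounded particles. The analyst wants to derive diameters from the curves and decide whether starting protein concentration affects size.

A hasty analysis might blame any size difference on unequal crosslinker excess, calculated from the three starting concentrations. That ratio matters when DTSSP is present during desolvation, where more of it can enlarge particles, probably by bridging clusters. These particles formed without it and were fixed afterward under matched conditions. The standard sizing and comparison therefore apply.

1. Begin with Brownian motion. Moving particles make the scattered intensity fluctuate. The instrument probes this motion at the scattering vector q = (4πn/λ) sin(θ/2), where n is the buffer's refractive index, λ is the laser's vacuum wavelength and θ is the scattering angle.

2. Relate motion to the curve. For identical particles with diffusion coefficient D, the field correlation decays with delay τ as exp(−Γτ), where Γ = Dq². The intensity correlation depends on its square, giving g₂(τ) = 1 + β exp(−2Γτ), where β is an instrument factor.

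3. Allow for a spread of sizes. Fit the early decay to ln[g₂(τ) − 1] = ln β − 2Γτ + μ₂τ². Here Γ is the mean decay rate, and μ₂/Γ² is the polydispersity index.

4. Convert to diameter. A sphere of diameter d in a liquid of viscosity η has a drag coefficient of 3πηd, so D = kT/(3πηd). Rearranging gives d = kTq²/(3πηΓ), where k is Boltzmann's constant. Use 298.15 K and the viscosity of PBS.

5. Check the fits. Look for dust or a second population, because large objects dominate scattering. The micrographs support reading these values as the sizes of individual particles.

6. Compare the groups. Average repeat readings within each batch, then run a one-way analysis of variance on the batch diameters and report differences with confidence intervals.

A reproducible difference can be read as an effect of starting protein concentration under these conditions. No crosslinker correction or change of recipe is needed.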